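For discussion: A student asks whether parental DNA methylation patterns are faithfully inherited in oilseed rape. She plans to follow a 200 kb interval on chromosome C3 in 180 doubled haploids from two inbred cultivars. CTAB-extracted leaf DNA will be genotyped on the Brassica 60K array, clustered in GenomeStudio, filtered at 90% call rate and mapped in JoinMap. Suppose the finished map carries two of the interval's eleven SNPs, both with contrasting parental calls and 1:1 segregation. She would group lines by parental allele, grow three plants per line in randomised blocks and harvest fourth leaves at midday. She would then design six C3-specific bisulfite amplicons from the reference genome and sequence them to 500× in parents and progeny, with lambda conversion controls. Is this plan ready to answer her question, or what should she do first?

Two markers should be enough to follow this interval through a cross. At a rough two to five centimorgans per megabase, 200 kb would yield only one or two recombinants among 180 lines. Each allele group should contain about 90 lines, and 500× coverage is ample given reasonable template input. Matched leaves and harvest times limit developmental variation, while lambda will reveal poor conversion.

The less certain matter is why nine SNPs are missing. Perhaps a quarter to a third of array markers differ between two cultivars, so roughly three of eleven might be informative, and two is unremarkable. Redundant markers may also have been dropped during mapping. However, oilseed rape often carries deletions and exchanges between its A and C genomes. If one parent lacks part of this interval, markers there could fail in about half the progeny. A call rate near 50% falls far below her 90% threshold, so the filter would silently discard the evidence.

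Do the two retained SNPs show that both parents carry the segment? That seems safe because contrasting calls and 1:1 segregation are just what two alleles produce. But it assumes each probe reads only C3. A probe that also binds the A copy can give one call with C3 present and another with it absent, also segregating 1:1. The whole interval could therefore be missing from one parent. Her amplicons would then fail in about 90 lines, or read A-genome methylation and mimic faithful inheritance.

Before growing plants or ordering primers, she should arrange all eleven unfiltered SNPs by position and look for neighbours failing together in one parent and the same half of the lines. If calls and intensities are normal, or failures merely scattered, she can proceed. If a block fails together, she should treat the segment as probably lost and choose an interval that both parents carry.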